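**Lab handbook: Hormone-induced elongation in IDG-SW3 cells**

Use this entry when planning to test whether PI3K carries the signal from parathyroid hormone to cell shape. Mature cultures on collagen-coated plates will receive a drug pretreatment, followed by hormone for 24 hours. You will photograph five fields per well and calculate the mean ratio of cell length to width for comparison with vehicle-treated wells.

This particular combination of cells, hormone and readout is one in which PI3K inhibitors disagree. LY294002 prevents the elongation, whereas the more selective wortmannin does not, so plan for that split from the first plate.

1. Write down both drugs' off-targets at the intended doses. Any overlap could produce agreement unrelated to PI3K.

2. Run parallel dilution series, reaching 25 µM for LY294002 and 1 µM for wortmannin. Because the compounds are chemically unrelated, each provides a check on the other.

3. Add fresh wortmannin at intervals, with matching solvent additions to the other wells. A single dose may not last for 24 hours.

4. Harvest spare wells for phospho-Akt shortly after stimulation and at 24 hours. Continued elongation is informative only if PI3K stayed inhibited.

5. Examine the blots before the photographs. Persistent or returning phospho-Akt means that inhibition failed, so revise the dosing and repeat.

6. Compare shapes at doses that give lasting suppression. If only LY294002 blocks elongation, record a suspected off-target effect. If both drugs block it, record PI3K as required.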